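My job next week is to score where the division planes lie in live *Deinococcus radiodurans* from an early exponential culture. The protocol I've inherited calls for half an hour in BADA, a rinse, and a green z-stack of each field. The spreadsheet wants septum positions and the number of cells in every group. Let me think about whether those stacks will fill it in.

They won't do it reliably. This labeling can leave a septum dark inside a bright outer wall, so I could miss a division plane and record two sisters as one cell. I need to see the membranes too.

After 15 minutes of shaking in TGY2x with 31 µM BADA at 30 °C, I'll add 15 µM Nile Red, wait another 15, rinse in medium and image promptly. Red is the noisier channel and deserves its own inspection. I'll fill in both columns using the septa it reveals.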